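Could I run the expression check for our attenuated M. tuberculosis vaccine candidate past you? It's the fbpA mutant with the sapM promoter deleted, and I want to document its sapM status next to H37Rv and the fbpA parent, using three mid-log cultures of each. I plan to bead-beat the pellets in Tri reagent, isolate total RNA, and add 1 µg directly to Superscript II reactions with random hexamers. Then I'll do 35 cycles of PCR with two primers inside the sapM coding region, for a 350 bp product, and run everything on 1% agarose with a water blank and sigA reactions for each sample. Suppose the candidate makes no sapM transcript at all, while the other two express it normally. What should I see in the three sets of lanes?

You'll most likely see the 350 bp band in all three sets, including the candidate, with sigA positive throughout and a clean water blank.

I'm thinking about what else could serve as template. Bead-beating shears the chromosome, Tri reagent usually lets some DNA through, and you have no DNase step. Deleting the promoter leaves both primer sites intact, and with no introns, genomic DNA and cDNA give identical products. Would there be enough to matter? Even 0.01% DNA in 1 µg is 100 pg, or roughly 20,000 genomes, and a tenth of that amplifies easily in 35 cycles. The candidate's band might be fainter, but endpoint PCR could flatten even that difference. Neither the blank nor sigA would reveal the problem.

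I'd treat the RNA with DNase, clean it up, and run a no-RT reaction for every sample with both primer pairs. Once those are blank, you should see sapM in H37Rv and the fbpA parent, none in the candidate, and sigA in all three.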